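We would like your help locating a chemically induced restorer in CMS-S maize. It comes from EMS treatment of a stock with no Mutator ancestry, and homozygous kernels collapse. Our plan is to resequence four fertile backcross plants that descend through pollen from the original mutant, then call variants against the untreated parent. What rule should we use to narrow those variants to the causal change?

Rank variants by how many plants carry them, and don't delete one because a single plant lacks the call. With Mu-tagged restorers, the causal insertion sometimes goes undetected in one fertile relative, so insisting on unanimity can remove the right gene. It isn't established whether true noncarriers occur in stocks without Mu, and you should check your own exceptions. A missed call or a sample swap is possible in any stock.

Start with variants shared by all four plants, holding those shared by three in reserve. For each apparent absence, amplify and sequence the site alongside known mutant and parental controls. If a fertile plant really lacks the variant, cross it to a CMS-S carrier. Plump kernels point to a separate restorer, so that plant is no evidence against your variant. About half collapsed kernels indicates the same locus, so consider a linked gene or a second lesion in the candidate.

Separate neighboring variants with recombinants. Then settle on the gene whose independent alleles restore fertility and fail to complement the kernel collapse.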